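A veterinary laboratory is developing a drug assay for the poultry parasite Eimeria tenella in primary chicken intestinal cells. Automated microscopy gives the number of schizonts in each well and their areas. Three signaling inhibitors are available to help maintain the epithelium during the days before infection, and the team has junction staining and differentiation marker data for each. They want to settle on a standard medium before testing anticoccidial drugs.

Consider what lies between a supplement and an image. The supplement changes many properties of the host cell. Epithelial markers report some of these, while parasite establishment and growth may depend on others. A better marker score therefore need not mean a better assay.

Now let B be the parasite readout in base medium, and suppose the three inhibitors individually multiply it by a, b and c. Their combined readout is M = B × a × b × c × k, where k represents whatever changes when they act together. Pooling helpful additives assumes that k is near one. However, signaling pathways interact, and a combination can create a cell state that no ingredient produces alone. If k is small enough, M falls below B even when a, b and c all exceed one. Only wells containing the mixture can reveal this.

Plasmodium falciparum illustrates the risk, since a five-compound hepatocyte maintenance cocktail supports its schizonts poorly despite three helpful ingredients. That does not establish which compounds suit Eimeria, so the team needs its own comparison.

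1. Choose the primary endpoint beforehand, because counts and size can respond independently.

2. Prepare the simplest base that sustains the cells, then add each inhibitor separately at equal solvent concentration.

3. Include any proposed mixture on that plate, with the same cell isolation and sporozoite batch.

4. Apply treatments from the day after plating, replace them daily, and continue after inoculation.

5. Use a time course to find when schizonts are well developed. At that point, record number, area, DNA signal and maturity separately, along with host nuclei to detect cell loss.

6. Take median areas from around 100 schizonts per well, and repeat with at least three independent preparations.

7. Check a promising inhibitor against an activator of the same pathway, remembering that either might also affect the parasite directly.

8. Make the deciding comparison: adopt the mixture only if M consistently exceeds the largest of B, aB, bB and cB. Otherwise, adopt the condition that gave that largest value.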